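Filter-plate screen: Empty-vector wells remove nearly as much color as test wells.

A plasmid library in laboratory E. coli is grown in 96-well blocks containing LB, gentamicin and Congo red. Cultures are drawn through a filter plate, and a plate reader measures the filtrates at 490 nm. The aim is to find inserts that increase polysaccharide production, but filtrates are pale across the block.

Likely cause: Gentamicin can precipitate Congo red. A filter retains dye particles along with cells, just as a centrifuge pellets them, so precipitation registers as binding. Antibiotic-matched blanks neither restore the lost dye nor account for the effect of cells on precipitation.

Remedy: Confine gentamicin to the starter block. Pellet the starters, resuspend them in plain LB, and inoculate at equal density into LB with 40 µg/mL Congo red and any inducer. Include dye-free cultures and sterile dye wells, all without gentamicin. Incubate, filter and read them together against LB. Calculate percent bound as 100 × [1 − (test well − dye-free well)/sterile dye well], allowing for biomass differences.

Confirmation: The evidence is a qualitative observation in liquid LB, so test your setup. Incubate sterile dye medium with and without each additive, then filter it. Extra color loss identifies an interfering additive. Read unfiltered medium too, because membranes can adsorb dye.

Follow-up: Plate endpoint cultures with and without gentamicin to measure plasmid retention. If continuous selection proves necessary, use a marker whose antibiotic passes the sterile test.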